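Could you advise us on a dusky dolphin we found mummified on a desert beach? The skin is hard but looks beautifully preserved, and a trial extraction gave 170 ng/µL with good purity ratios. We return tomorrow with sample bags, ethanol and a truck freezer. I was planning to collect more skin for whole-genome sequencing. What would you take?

DNA concentration says almost nothing about fragment length, so your rich extract could still be badly degraded. In mummified dolphins, sheltered muscle can keep longer DNA than weathered skin, despite lower yield and purity.

Take deep muscle from the back, below and behind the dorsal fin, and cut enough for several extractions. Freeze it in bags at −20 °C. Skip the ethanol, as muscle stored in it at room temperature tends to fare worse. Experience differs among labs, so run both tissues on a gel and compare fragment lengths before submitting.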